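A week after a single day in bafilomycin, chemotherapy-treated cells can remain large and senescent in appearance, yet barely turn blue in the standard senescence stain. The colour is made by a lysosomal enzyme, which the drug probably leaves disabled. The senescent cells seem to have vanished.

Polymers that package DNA are scored by how much they lower the fluorescence of ethidium, a DNA-binding dye. Some also dim the dye when no DNA is present, and so get too much credit. In both cases, the treatment under test interferes with the making of the signal.

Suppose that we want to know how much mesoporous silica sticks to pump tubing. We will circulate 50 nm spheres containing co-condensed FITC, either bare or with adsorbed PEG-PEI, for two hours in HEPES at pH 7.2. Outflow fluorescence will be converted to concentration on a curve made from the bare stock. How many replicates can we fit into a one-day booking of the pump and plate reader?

The timetable assumes that treated and untreated material give equal light per milligram. Whenever a treatment reaches the label, a change in light can pass for a change in amount. Here the coating corresponds to the drug or the packaging polymer, and fluorescein to the stain. Coated particles would appear mostly trapped in the tubing even if all emerged, and every replicate would repeat the error.

Although its positive charge might suggest brighter fluorescein, adsorbed PEG-PEI can dim these particles roughly 5- to 20-fold. The evidence is limited, but plan on 20-fold for small spheres, at which complete recovery would read as 5%.

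Book two days. On the first, compare the blank-subtracted brightness of both stocks at equal silica concentration, run the pump, and dilute standards from each formulation's own feed suspension in the same buffer. Bring samples and standards to 1 M NaOH and rock them overnight to dissolve the silica. On the second, read at 490 nm excitation and 520 nm emission, and divide each blank-subtracted signal by the slope of its own curve.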